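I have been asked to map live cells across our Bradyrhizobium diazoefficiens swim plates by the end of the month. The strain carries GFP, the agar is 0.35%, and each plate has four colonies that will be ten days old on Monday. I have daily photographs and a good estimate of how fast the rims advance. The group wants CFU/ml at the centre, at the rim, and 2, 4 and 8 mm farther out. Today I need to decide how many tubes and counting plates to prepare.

These profiles arise from swimming and growth together, and my photographs record only where cells become visible. Hazy agar can conceal many cells, and some appear to swim ahead without growing to full density. Rim speed therefore need not predict their reach. An exponential tail drawn from broth turbidity would suggest 10⁵ CFU/ml at 4 mm, whereas I should prepare for about 10⁷ there and 10⁸ between colonies.

I will sample from outside inward and use an uninoculated plate as my blank. Each 100 µl sample goes into 900 µl of diluent for a 30-second vortex, a 10-minute shake and another vortex. Clear samples need total dilutions from 10⁻² through 10⁻⁶, and cloudy ones through 10⁻⁸, each as three 20 µl drops. After five days I will divide the mean count by 0.02 ml and by the total dilution, first step included.

The tail's shape is not established, so I will go beyond 8 mm if cells remain detectable. Before blaming carryover for high counts, I will look for GFP cells in undisturbed clear agar.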